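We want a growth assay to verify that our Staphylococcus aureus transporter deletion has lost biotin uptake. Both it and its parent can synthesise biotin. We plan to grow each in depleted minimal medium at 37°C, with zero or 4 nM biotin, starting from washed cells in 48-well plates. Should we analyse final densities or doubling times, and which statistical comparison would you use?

Before choosing statistics, notice that you hope to detect the loss of an advantage in cells that may have no need of it. When demand is low, disabling a supporting system often changes nothing. In sensory neurons, for instance, a peptide that frees a sodium channel from its anchor looks inert at rest but reduces conductance after sensitization, probably because anchoring protects newly delivered channels.

Your cultures at their optimum could be those resting neurons. If the parent gains nothing from imported biotin, neither strain will speed up when supplemented, so that response cannot tell a working transporter from a missing one, although the deletion may lag longer or reach a lower density with or without added biotin.

Wild-type S. aureus can be indifferent to biotin at 37°C and yet grow about half again as fast with it at 30°C. Other groups' experience is mixed, so first establish that your parent responds at 30°C, allowing about 40 hours. If it does, run all four groups there. Fit ln(blank-corrected OD) against time during exponential growth, and take doubling time as ln2/slope. Then test the strain-by-biotin interaction across independent experiments. Lost uptake should shrink or abolish the parent's gain.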